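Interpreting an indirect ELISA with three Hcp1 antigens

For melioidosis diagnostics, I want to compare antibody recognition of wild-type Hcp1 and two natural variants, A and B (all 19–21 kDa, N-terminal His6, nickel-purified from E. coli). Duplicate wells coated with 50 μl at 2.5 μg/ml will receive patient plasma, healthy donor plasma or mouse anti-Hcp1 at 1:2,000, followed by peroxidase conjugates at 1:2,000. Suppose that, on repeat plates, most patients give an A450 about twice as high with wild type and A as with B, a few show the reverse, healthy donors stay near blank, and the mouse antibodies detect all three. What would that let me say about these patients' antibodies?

Let's follow an Hcp1 molecule into the well. It arrives among 125 ng of protein, sticks during coating, perhaps partly unfolds, and sits through blocking and washes before meeting plasma. Might B stick less well? Similar sizes and identical tags make a large difference less likely, though substitutions can alter assembly or adsorption. The mouse antibodies show that all three remain present, without proving equal amounts.

Now the plasma arrives. Our molecule settled before encountering any patient, so a shortage of B should lower its signal for everyone. Yet some patients reproducibly prefer B, which coating amount alone cannot explain. Those patients also show that B survives the handling with recognizable epitopes.

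Could antibodies instead be binding neighbouring E. coli contaminants? Healthy donors also encounter E. coli, and their near-blank wells make that unlikely.

We can say that these patients have Hcp1-reactive antibodies that differ in variant specificity: most bind coated wild type and A better, while a few favour B. That suggests B's substitutions alter epitopes that matter. The twofold ratio describes this assay's signal and may include some coating contribution, so it isn't an affinity ratio. Infection with a B-carrying strain could explain the minority, but we would need their isolates typed to say so.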